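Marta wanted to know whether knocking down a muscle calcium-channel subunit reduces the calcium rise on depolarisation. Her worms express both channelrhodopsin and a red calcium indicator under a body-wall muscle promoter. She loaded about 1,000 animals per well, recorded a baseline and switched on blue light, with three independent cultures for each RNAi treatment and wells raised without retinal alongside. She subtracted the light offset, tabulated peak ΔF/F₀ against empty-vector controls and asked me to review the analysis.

Marta's comparison is the right one. Peak height becomes misleading when motor neurons are stimulated and muscle calcium is used as a stand-in for transmitter release. In that arrangement, animals with severe vesicle-loading or priming defects can reach a normal peak, probably because their muscle has become more excitable. Detecting them takes about two minutes of stimulation and a score for how far the peak-normalised trace falls.

Her channelrhodopsin, however, sits in the muscle itself. The light depolarises the cells she is imaging, so the response does not depend on a supply of synaptic vesicles. The size of the calcium rise is also exactly what she wants to know. Dividing each trace by its peak would erase that information.

She should keep calculating (peak fluorescence − baseline)/baseline after offset correction, confirm that the wells without retinal are flat, and compare treatments using independent cultures as replicates. It is worth checking that the knockdown worked and that channelrhodopsin expression is similar between groups. I see no reason to change her readout.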